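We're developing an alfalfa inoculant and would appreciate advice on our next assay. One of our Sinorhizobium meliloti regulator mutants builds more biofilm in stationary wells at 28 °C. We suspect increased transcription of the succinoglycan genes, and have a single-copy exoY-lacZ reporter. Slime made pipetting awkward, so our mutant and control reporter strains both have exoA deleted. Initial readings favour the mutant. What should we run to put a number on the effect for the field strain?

Your most useful next step is to move the reporter into the field strain and its regulator mutant with exoA intact. Blocking succinoglycan synthesis might change how the promoter responds to the regulator, and having the block in both strains would not remove that interaction.

Culture the new and old pairs at the same time, using your biofilm medium in stationary wells at 28 °C. Recover attached and floating cells together and disperse them fully. Measure OD600 on the material you assay, adding a protein measurement if it stays lumpy. Convert readings to Miller units with 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600).

Your number is the mutant-to-control ratio in the slime-producing pair. Quote its confidence interval and the absolute change. If it is about one, look at other outputs to explain the biofilm.

Separately, test the regulator-by-exoA interaction by two-way ANOVA on logged values. Close, precise agreement validates your easier strains for this assay. Failing that, recheck strains and biomass and rely on the intact pair. Support for this precaution comes from a different species, so yours may show no distortion.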